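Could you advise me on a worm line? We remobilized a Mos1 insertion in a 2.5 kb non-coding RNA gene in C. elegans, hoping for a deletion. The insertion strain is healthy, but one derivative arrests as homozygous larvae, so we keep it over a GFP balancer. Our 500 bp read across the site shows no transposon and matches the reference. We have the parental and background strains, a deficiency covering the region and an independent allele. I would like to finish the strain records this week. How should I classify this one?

Filing it as a precise excision with an unrelated lethal could cost you the allele you wanted. In flies, P-element excision lines with no remnant can carry indels of a few bases 1–2 kb from the site. That evidence is thin, the link to excision repair is inferred, and I cannot say whether Mos1 behaves alike. However, your read leaves most of the gene unexamined, and you can check it directly.

1. For now, record that the element is gone, the site is intact, the flanks are unread and the cause of arrest is unknown.
2. Pick nonfluorescent arrested larvae for DNA, so the balancer's normal copy does not confuse the reads.
3. Design overlapping amplicons reaching at least 2 kb each way, extended to take in the entire transcript and promoter.
4. Sequence every product. This matters most, because a band missing a few bases looks normal on a gel.
5. Read the same interval in the parental insertion strain, the background strain and the independent allele. The reference alone cannot tell you which differences are new.
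6. Keep every change unique to your line as a candidate, however small, and confirm it from a separate PCR.
7. Test complementation against the deficiency, the independent allele and mutations in adjacent genes. Failure with both of the first two implicates your locus, while complementation of the deficiency points elsewhere.
8. Attempt rescue with a wild-type transgene, and measure RNA from the gene and its neighbors. Normal levels do not rule out a small lesion. Rescue supports the gene assignment but does not prove that a particular indel causes the arrest.

If the arrest maps here and the sequence is unchanged, extend the search outward for a regulatory mutation. The 2 kb margin is only a starting point.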